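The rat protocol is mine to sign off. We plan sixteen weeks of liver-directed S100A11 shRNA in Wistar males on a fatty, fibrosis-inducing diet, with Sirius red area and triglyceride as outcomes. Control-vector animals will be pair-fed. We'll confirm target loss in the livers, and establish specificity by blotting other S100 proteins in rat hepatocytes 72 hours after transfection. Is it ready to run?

Most reviewers would ask whether treated rats simply eat less, but pair-feeding takes care of that.

What catches my eye is that three days in a dish are being asked to certify sixteen weeks in an organ. A brief test reveals only prompt effects. Any knock-on change that develops slowly, or needs intact tissue, will pass unseen and later be counted as the target's own doing.

I know of such a change in mice. Prolonged S100A11 knockdown in liver can partly deplete S100A10 protein, although three days of siRNA in hepatocytes leaves it intact and liver mRNA can look normal. Silencing S100A10 alone reduces diet-induced fibrosis there. If rats behave similarly, our Sirius red result would overstate what S100A11 contributes. The triglyceride result could err either way, since labs disagree on whether S100A10 loss relieves or worsens steatosis.

With one mouse model behind it and no known mechanism, this is only a suspicion in rats, but I want it tested before I sign. I'll add a one-month harvest, starting from the seven or eight animals per group that suffice in mice. Each treated and control liver gets a western blot and RT-qPCR for both S100A11 and S100A10, with antibodies that distinguish the rat paralogs, and we repeat the set at week sixteen.

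The amendment will also say that a fall in S100A10 triggers an S100A10-only knockdown group, on our diet and depleted to a similar degree. That should show which way its loss moves fat and collagen in these rats. Meanwhile, any benefit gets attributed to the treatment.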